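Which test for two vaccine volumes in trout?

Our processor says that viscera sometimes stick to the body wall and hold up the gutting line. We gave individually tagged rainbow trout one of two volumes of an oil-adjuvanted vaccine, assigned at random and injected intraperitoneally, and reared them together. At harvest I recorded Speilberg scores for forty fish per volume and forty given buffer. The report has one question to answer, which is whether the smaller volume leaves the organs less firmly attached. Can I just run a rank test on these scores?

The usual approach is to compare Speilberg scores by rank, and its flaw is that people read the result as a verdict on all side effects. The scale mainly grades adhesions, with pigment entering only at grades 5–6. Rainbow trout can develop pigment without adhesions, and they can also carry abdominal fluid or microscopic fibrin while scoring low. A general safety claim therefore needs a separate pigment grade, a record of fluid and histology.

Your report, however, asks how firmly the organs are attached. That is what the scale measures, and you measured it at harvest, when it matters to the processor. Go ahead with the rank test.

1. Check that each fish contributes one score and that the same grade definitions were used throughout. Note whether you knew the treatments while scoring.

2. Tabulate the fish at each grade from 0 to 6 for both volumes and the buffer group. Give medians, since the steps between grades are not necessarily equal.

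3. Run a Kruskal–Wallis test across the three groups, with the correction for ties.

4. Follow with Dunn's test, adjusting for multiple comparisons. The contrast between volumes answers your question, while the contrasts with buffer show what the vaccine adds to injection alone.

5. Report the number with adhesions over the number examined in each group. Point out how many reached the grades involving firm attachment to the body wall, because those fish are the most likely to delay the line.

If the smaller volume scores clearly lower, write that it produced less severe adhesions at harvest. If the test is inconclusive, show the distributions and say that no difference was detected, which does not establish that the volumes are equivalent. Either way, the scores you already have are the right data for this report.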